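BAPTA-AM is used to ask whether cells need calcium specifically to clear damaged mitochondria. At a customary dose, this calcium binder also stalls the cell's general degradation machinery, exaggerating the specific requirement. Checking that the cells survive won't reveal this, so general turnover needs its own assay. A reassuring measurement cannot vouch for a process that it doesn't track.

**Exercise**

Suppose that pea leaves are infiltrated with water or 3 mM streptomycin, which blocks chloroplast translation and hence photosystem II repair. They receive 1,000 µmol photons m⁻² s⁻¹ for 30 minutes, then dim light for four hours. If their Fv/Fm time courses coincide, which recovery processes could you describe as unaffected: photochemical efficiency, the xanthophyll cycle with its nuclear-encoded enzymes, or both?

**Solution**

Streptomycin corresponds to the calcium binder, Fv/Fm to the survival check, and the xanthophyll cycle to the unmeasured neighbour. Answering "both" would overlook retained zeaxanthin, and assign any consequences to unrepaired damage.

Only maximum photochemical efficiency has been shown to match. Streptomycin slows zeaxanthin epoxidation under these conditions, nuclear encoding notwithstanding. The action appears indirect, and may track blocked repair more closely than the amount of photoinhibition. No dose that separates the two effects is established. To judge the cycle, freeze each sample after its fluorescence reading, measure pigments by HPLC, and compare how quickly de-epoxidation falls from its peak.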